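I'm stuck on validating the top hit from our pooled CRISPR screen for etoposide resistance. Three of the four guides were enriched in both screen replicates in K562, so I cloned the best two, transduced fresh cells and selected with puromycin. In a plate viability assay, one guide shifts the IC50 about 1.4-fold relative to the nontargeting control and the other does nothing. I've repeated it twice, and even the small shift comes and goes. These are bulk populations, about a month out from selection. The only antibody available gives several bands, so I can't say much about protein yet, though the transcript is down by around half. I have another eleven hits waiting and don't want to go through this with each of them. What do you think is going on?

Most likely you have a modest, real effect that the plate assay can't resolve in a partly edited population. A screen compounds a small survival advantage over weeks, so a strong hit may barely move a three-day IC50. Three enriched guides in both replicates is encouraging.

I'd consider these explanations, in order:

- The assay doesn't match the screen. Use a competition assay, mixing GFP-marked knockout cells 1:1 with mCherry-marked controls. Split into vehicle and etoposide at the screen's dose and schedule, then follow the ratio by flow every three or four days for two to three weeks.
- The knockout is incomplete or fading. K562 is near triploid, and null cells may have been outgrown over a month. Sanger sequence both cut sites and analyse with ICE or TIDE. Below roughly 70% frameshifts, transduce afresh and start 7 to 10 days later. Halved transcript tells you little because nonsense-mediated decay varies, and I'd skip that antibody.
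- The hit reflects growth rate or a screen artefact. Slower cycling can protect against etoposide, so check whether these guides dropped out in the untreated arm.

Sequence first, since it takes only days. You can also treat your existing pools with etoposide or vehicle for two weeks and sequence again. If frameshift alleles rise only under drug, that supports the hit without any cloning, provided editing isn't already near complete.

For the other eleven, go straight to competition assays in parallel, with two guides each in 24-well plates. Use a control guide that cuts a harmless locus, since nontargeting guides cause no DNA damage, and include a control versus control mix to measure drift. TOP2A is a useful positive control if its guides scored in your screen. Freeze pellets at the start for checking editing later.

Pursue genes where both guides enrich specifically under drug, then confirm by rescue or CRISPRi. If well-edited cells show no advantage under screen conditions, move on.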